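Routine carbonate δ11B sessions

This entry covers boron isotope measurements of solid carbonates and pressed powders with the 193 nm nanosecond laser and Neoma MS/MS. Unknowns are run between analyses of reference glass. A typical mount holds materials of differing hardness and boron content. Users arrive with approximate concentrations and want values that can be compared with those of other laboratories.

1. Size the beam for your lowest-boron sample, because it limits precision.
2. Apply that diameter (within 10 μm), fluence, repetition rate and mode throughout, including on glass. Oversized sample beams raise δ11B here, whereas plasma-loading models and older instruments imply lower values.
3. Leave the diameter alone for fast-ablating powders, because equal width controls bias better than equal ablated mass.
4. Compare matched and wider spots on a homogeneous carbonate against fixed glass settings, because the rise rests on slim evidence and varies in size.
5. Include secondary carbonate standards to establish accuracy independently.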